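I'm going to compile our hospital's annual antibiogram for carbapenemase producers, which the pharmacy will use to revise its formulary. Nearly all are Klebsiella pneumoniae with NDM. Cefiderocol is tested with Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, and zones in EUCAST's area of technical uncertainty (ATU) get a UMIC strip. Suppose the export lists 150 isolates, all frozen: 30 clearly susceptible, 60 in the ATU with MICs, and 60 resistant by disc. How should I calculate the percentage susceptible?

Your export comes from two routes: borderline zones receive an MIC, while smaller zones go straight into the resistant column. With these organisms, discs and agar, expect about three quarters of that second group to be susceptible by UMIC. That is roughly 45 of your 150 isolates, so using the export as it stands could lower your figure by about 30 percentage points.

Revive those 60 isolates and test them by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, with E. coli ATCC 25922 as the control. Count MICs of ≤2 mg/L as susceptible, subject to current EUCAST breakpoints. Then calculate:

Percentage susceptible = 100 × (30 clearly disc-susceptible isolates + all MIC-susceptible isolates) / 150.

Use measured MICs rather than adding an estimated 45. The kit could be reading low, so send a few of the discordant isolates for reference MICs, and switch to reference testing if they contradict it.

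If the pharmacy needs a number sooner, label it a provisional lower estimate. Publish the final rate, with the method stated, once all 60 have MICs.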